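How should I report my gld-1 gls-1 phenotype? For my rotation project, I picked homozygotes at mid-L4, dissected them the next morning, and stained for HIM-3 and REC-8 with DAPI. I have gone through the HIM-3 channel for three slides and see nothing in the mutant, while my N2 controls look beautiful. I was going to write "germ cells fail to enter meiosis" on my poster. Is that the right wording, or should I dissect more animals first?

Hold off on that sentence. In gld-1 gls-1, HIM-3 is undetectable even though the germ cells do enter meiosis. More animals stained the same way would only repeat the false negative. Taking away RNA regulators can take away a marker's signal and leave the transition intact. They might control HIM-3 expression, but the cause is unknown.

Open your REC-8 and DAPI channels now, because they may already show entry. Then do this:

1. Dissect a fresh batch roughly 24 hours past mid-L4 and stain with anti-phospho-SUN-1 (pSUN-1), anti-REC-8 and DAPI. Check the tube, since an antibody to total SUN-1 also labels premeiotic cells.

2. Run N2 for antibody performance and stain the mutant for GLH-2 to check penetration. Use gld-3 nos-3 as your negative. Avoid gld-2 gld-1, where you should expect some entry in more than half of the germ lines.

3. Work along from the distal tip until nucleoplasmic REC-8 dims sharply and crescents show up. Some REC-8 will stay on the chromosomes.

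4. Call the gonad positive if nuclei past that point have pSUN-1 around their envelopes. A stray ring could be a dividing cell and doesn't count. You don't need pachytene or gametes, because cells can start meiosis and drop out.

5. Call it negative if nucleoplasmic REC-8 continues to the end with no meiotic shapes or staining. If only the marker is missing, try another independent one before deciding.

6. Put positives over total on the poster, along with the markers.

Your beautiful N2 slides can't tell you whether the mutant makes HIM-3. Agreement among pSUN-1, REC-8 and shape is what settles entry. It also checks your particular strain, which matters because the HIM-3 problem is established for just one allele combination. If they agree, write "germ cells enter meiosis without detectable HIM-3", and make no claim about normal axes or completion.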